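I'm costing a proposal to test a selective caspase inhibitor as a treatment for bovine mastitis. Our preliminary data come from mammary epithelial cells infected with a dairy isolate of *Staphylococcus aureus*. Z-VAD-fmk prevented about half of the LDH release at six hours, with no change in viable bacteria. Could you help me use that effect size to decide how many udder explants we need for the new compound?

That effect size may not transfer. Z-VAD-fmk also inhibits staphopain A, an *S. aureus* protease that promotes apoptosis-like killing of epithelial cells without being needed for early bacterial growth. If that explains your rescue, a selective caspase inhibitor could do little, however many explants you use. The evidence comes from purified enzyme, so check what happens in your cells before fixing numbers.

1. Confirm that the isolate secretes staphopain A. Assay both compounds against the purified protease across your working doses, with a fluorogenic substrate and vehicle, no-enzyme and E-64 controls.
2. Pilot both in cells infected with wild-type, protease-deficient and complemented strains. Compute 1 − (drug LDH / vehicle LDH) from values corrected for matched uninfected wells. Continue until the slower-killing mutant gives measurable lysis. Protection against it points to another target, whereas lost protection also fits caspases acting downstream.
3. Verify the therapeutic premise with caspase knockouts and imaging of activation before rupture.

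If those support a caspase role, base the sample size on the new compound's own effect and the variation between explant donors.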